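Replacing an enzyme's stem with a flexible linker is meant to test whether the stem's sequence matters. A linker of unsuitable length can also lower activity, possibly by spoiling folding, so the sequence looks more important than it is.

Likewise, mutating the contact between two BRAF kinase molecules tests whether a drug acts through their pairing. It also weakens some drugs' binding, exaggerating the need for pairs. Both edits disturb something that the experimenter was counting on keeping.

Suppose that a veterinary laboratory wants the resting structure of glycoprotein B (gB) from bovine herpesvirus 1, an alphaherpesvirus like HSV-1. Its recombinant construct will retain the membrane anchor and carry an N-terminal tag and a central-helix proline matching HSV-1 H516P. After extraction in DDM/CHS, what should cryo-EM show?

Here too, an edit meant to be selective alters a shared support, so more than its target may fall.

| Edit | Meant to remove | Also at risk |
|---|---|---|
| Linker | Stem sequence | Folding |
| BRAF mutation | Pairing | Drug binding |
| Proline | Postfusion state | Closed prefusion state |

Suspect open trimers, easily mistaken for the resting form. In HSV-1, H516P traps a splayed, primed intermediate, probably because closed and postfusion gB both need the helix straight.

The bovine protein needs its own test. Prepare full-length wild type alongside, in DDM/CHS at pH 8, which leaves HSV-1 gB roughly 80% closed. Subclassify both samples. If the suspicion holds, sealed apexes should be depleted in the mutant. For a uniform sample, drop the proline, try the counterpart of HSV-1's closing disulfide, S392C/A527C, and verify its structure.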